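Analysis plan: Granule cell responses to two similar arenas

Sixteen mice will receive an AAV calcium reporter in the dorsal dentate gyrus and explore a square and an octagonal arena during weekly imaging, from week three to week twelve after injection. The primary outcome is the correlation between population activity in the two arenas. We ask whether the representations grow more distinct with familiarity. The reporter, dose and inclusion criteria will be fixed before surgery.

Granule cell recordings can be altered by the reporter itself: high viral expression of GCaMP6s or jGCaMP8s can induce generalized seizures, chiefly in weeks 6–8, midway through our series. We will therefore forgo their sensitivity and use GCaMP6f, with which seizures are rare. The dose will be the minimum yielding analyzable traces in a twelve-week pilot with implants. As GCaMP6f is not proven harmless, pilot animals will undergo weekly 24–48-hour video-EEG; first and last checks alone could both look normal. Mice with seizures will be reported and analyzed apart.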